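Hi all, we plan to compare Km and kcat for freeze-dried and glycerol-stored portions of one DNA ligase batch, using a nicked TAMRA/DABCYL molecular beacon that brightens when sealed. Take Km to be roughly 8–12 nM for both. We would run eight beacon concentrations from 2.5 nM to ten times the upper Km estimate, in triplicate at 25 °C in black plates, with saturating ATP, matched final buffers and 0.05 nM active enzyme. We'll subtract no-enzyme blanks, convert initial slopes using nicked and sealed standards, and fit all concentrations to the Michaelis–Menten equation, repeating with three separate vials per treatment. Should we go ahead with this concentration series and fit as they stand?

My top concentration is ten times 12 nM, or 120 nM. For a Km of 8–12 nM, the series runs from about 17–24% of Vmax up to 91–94%. Eight sensibly spread points cover both the rise and the approach to the plateau, so I can estimate both parameters.

I need free substrate to approximate total substrate. Even at 2.5 nM, beacon exceeds enzyme fiftyfold, so sequestration is negligible and a quadratic fit is unnecessary. Ten percent conversion there is 0.25 nM, or five turnovers per enzyme, which leaves room for a steady-state initial slope. That will be my smallest signal, but it is measured in triplicate and the fit does not rest on that point alone.

Could the optics bend the curve? TAMRA and DABCYL both absorb, and an inner-filter effect could flatten the upper rates and mimic saturation. Taking a generous combined extinction coefficient of 150,000 per molar per centimetre, I get an absorbance of 0.018 at 120 nM over a full centimetre. With a well depth of a few millimetres, that is around 0.005, costing about one percent of the signal. Collisional quenching between separate beacons is also negligible at these concentrations, so I have no reason to trim or correct the upper points.

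Unsealed beacon contributes background that increases with concentration, but the nicked and sealed standards give me the net signal per ligation, and the blanks remove enzyme-independent drift. Glycerol carryover could imitate a storage effect, except that the final buffers are matched. ATP is saturating, and the enzyme is specified as active concentration, which is the right denominator for kcat. Three separate vials per treatment give me replication suited to a comparison within this batch.

I find no appreciable risk of the series or the model distorting the comparison. I would go ahead with both as they stand.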